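A membrane biochemist might assume that proteins which resist cold detergent equally are equally attached to lipid rafts. But even weak attachment survives the cold, and differences emerge only at an intermediate temperature, around 20°C. An undemanding test gives full marks to very unequal samples.

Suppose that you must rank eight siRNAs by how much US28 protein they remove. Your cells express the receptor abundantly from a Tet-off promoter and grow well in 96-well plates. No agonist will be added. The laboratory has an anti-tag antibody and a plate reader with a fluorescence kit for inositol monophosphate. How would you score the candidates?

The convenient score lies downstream of the quantity being ranked, and an output near its limit squeezes large differences into small ones.

| Raft test | siRNA ranking |
|---|---|
| Attachment strength | Receptor remaining |
| Insoluble fraction | Inositol monophosphate |
| Cold extraction | Full expression |
| Intermediate temperature | Partial repression |

Useful siRNAs may therefore look ineffective on the plate reader.

In radiolabel assays, constitutive US28 behaves as though it has a large reserve, probably through downstream saturation. Removing over 90% leaves about half the signal, and receptor invisible by blot can signal strongly. Suspect the same with the kit. Rank by protein, using blots with a lysate dilution series. If you need the plate format, first measure protein and signal across zero and 1–1000 pg/ml doxycycline, subtract receptor-negative background, and screen where the signal is half maximal.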